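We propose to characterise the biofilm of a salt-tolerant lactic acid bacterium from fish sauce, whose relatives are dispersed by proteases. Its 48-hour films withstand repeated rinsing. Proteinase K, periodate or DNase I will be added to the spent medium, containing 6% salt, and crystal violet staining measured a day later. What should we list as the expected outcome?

Review: Accidental loss during washing need not trouble you with so robust a film. My concern is forecasting a dye signal from what dissolves a related organism. Relatives may rely on different structural polymers, and attacking one that bears no load can leave everything in place but easier to stain.

Your protease wells could thus come out darker than controls, and so could the periodate wells. Both responses occur in at least one bacterium of this type, possibly through loosening without detachment. Having promised a decline, you might mistake a rise for stimulated growth.

Write instead that protease and periodate may raise, lower or leave staining unchanged, and that DNase is a serious candidate for reducing it. Neither the salt nor the film's age rules that out, since DNA may remain structural at two days and DNase can act in such medium. Commit to fully matched buffers, two-sided tests, and confocal biovolume measurements to interpret any increase.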